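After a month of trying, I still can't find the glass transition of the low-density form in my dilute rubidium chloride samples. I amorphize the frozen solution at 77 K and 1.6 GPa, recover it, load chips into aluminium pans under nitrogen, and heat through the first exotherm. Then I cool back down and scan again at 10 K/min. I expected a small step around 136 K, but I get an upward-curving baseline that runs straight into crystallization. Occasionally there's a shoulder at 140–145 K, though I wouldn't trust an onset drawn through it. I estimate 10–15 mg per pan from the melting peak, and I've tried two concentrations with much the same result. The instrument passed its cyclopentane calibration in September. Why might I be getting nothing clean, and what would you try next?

Most likely the step is hidden by relaxation and your scan is too slow. Even in pure LDA it is only about 1 J/(mol K), or roughly 0.1 mW at your mass and rate, and crystallization cuts it short. Freshly converted LDA also keeps releasing heat as it relaxes, which can cancel the step. Your shoulder may well be the real transition.

I would heat just through the first exotherm, anneal at about 127 to 130 K for 90 minutes, cool to about 95 K, and rescan at 30 K/min. Annealing removes much of the relaxation and sharpens the onset, while the faster scan triples the signal and delays crystallization. The familiar 136 K value comes from annealed samples heated at about this rate. Check your calibration at 30 K/min too.

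The next suspect is baseline curvature or poor thermal contact. Use 20 to 25 mg of cold-crushed powder spread flat, exclude indium fragments and frost, and let trapped nitrogen escape before scanning. After crystallization, recool and scan the same pan without melting or moving it. Subtracting that trace removes most of the instrumental curvature.

Third, the salt may be obscuring things. Freezing a dilute solution separates nearly pure ice from salt-rich regions, which can contribute overlapping signals. Two concentrations behaving alike does not exclude this. The quickest way to distinguish the causes is to run pure-water LDA with the new protocol. A clean step there implicates the salt, while failure with both points to the procedure or instrument. Salt can also put the step nearer 140 K even when the low-density form has formed properly. This varies between labs and may not hold for rubidium chloride, so check your onset against that pure-water run.

Also check that your first heating stops short of crystallization. The final exotherm should be around 1.3 kJ per mole of water for pure LDA, and a much smaller value suggests ice formed earlier, during handling or that first scan.

If only a shoulder remains, cycle to about 145 K and back, and compare different annealing times. A repeatable step that sharpens with annealing supports a glass transition. Failing that, dielectric spectroscopy can follow the relaxation directly, although salt conductivity complicates it.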